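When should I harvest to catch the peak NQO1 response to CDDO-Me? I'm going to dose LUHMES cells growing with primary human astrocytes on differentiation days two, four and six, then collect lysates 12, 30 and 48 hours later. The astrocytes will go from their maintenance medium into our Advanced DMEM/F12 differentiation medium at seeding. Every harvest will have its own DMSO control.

Test the medium first, and schedule harvests afterwards. Yours increases basal astrocyte NQO1 within 32 hours, which time-matched ratios mask, and CDDO-Me produces hardly any induction in these co-cultures.

Using astrocytes only, compare unstimulated activity and the 30-hour response to 10 nM CDDO-Me against 0.1% DMSO across maintenance, differentiation and Neurobasal/B-27 media, allowing 24 hours' pre-incubation. If differentiation medium abolishes the response, Neurobasal/B-27 is the first alternative, though it is unproven with LUHMES co-cultures. Confirm that your mixed cultures differentiate and respond at one time point, then run the full series.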